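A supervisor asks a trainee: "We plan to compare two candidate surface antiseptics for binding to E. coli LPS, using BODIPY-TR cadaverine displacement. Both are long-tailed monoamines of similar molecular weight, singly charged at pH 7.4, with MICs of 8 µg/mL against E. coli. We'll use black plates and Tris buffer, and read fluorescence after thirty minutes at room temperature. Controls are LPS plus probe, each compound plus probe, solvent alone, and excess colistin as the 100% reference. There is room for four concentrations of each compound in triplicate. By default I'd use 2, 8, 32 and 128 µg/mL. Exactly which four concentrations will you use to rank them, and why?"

I would choose them by considering what makes the probe brighten. It is quenched when bound to LPS aggregates, and its fluorescence recovers when it leaves that environment. Competition for lipid A phosphates does this, but so can a detergent that breaks up the aggregates or draws the probe into mixed micelles. Long-tailed monoamines are cationic surfactants, so both routes are plausible.

Assuming molecular weights near 300, your series spans roughly 7 to 430 µM. LPS is usually present at a few to some tens of micrograms per millilitre, so the upper two doses would probably put surfactant in large excess. Mixed aggregates can form well below a compound's own critical micelle concentration. At 32 and 128 µg/mL, both compounds could therefore approach full signal, or differ mainly in detergency.

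The controls would not reveal this. Compound plus probe catches intrinsic fluorescence, quenching and uptake into the compound's own micelles, but it contains no LPS to disrupt. Colistin sets the scale without establishing how another compound reaches it. Similar masses and equal charges do at least make comparison at equal mass concentrations fair.

The MIC is only a rough guide, since it measures growth inhibition in a different medium. Still, these compounds probably act by disrupting membranes, so I would be wary of interpreting signals at four and sixteen times that level as binding. Going very low has its own cost, because singly charged amines should compete much more weakly than colistin. Twofold steps up to the MIC, about 3 to 27 µM, seem the best compromise, although where disruption begins is an estimate.

The default carries a real risk of ranking detergency, so I will use 1, 2, 4 and 8 µg/mL. I will rank apparent displacement by consistent separation across those doses, and treat a difference appearing only at 8 µg/mL as unresolved.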